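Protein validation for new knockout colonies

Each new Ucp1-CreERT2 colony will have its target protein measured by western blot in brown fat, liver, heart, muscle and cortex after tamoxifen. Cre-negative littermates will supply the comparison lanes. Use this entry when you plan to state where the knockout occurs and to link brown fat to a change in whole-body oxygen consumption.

1. Survey an Ai9 cross broadly under your experimental conditions, with Cre-negative and uninduced controls, because blots cover only the tissues loaded.
2. Inspect the choroid plexus, since this driver can show reporter recombination in a small fraction of its cells.
3. Name every extra site so that readers know the candidates.
4. Test those sites for your recombined allele by sensitive genomic PCR, as fluorescence leaves target deletion unresolved.
5. If deletion there could explain altered oxygen consumption, use an independent driver or local deletion before crediting brown fat alone.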